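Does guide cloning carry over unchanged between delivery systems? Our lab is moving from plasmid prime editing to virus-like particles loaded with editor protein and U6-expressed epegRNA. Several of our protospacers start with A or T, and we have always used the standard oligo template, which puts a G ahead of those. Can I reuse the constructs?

Rebuild them with 20-nucleotide spacers. Keep the native first base, even T, or replace it with G, and make sure cloning adds nothing in front. Particles provide a brief, limited supply of editor and guide, with no ongoing expression to offset the poorer loading that an overhanging G probably causes. At some sites, editing drops about three- to fivefold. Evidence is limited and the effect depends on sequence, so test both short versions against your existing construct at equal, nonsaturating particle doses.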